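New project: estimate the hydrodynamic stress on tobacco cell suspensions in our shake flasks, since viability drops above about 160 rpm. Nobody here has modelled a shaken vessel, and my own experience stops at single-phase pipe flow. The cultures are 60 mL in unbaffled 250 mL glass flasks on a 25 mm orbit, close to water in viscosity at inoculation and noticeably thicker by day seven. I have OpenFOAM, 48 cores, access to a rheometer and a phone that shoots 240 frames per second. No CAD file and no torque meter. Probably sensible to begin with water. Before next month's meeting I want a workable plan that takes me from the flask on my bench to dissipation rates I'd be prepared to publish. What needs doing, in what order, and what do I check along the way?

Use interFoam, validate with water, then add the measured rheology.

1. This week, trace a backlit flask photo, subtract wall thickness and revolve it. Continue the corner arc past the widest point until it is tangent to the cone, since even a slight kink can lower the simulated crest well beyond your tolerance. Check against weighed fills.
2. Film water at 120, 160 and 200 rpm, verifying orbit and speed.
3. Measure flow curves on days zero, four and seven, using a vane or wide gap to accommodate aggregates.
4. Mesh roughly one million cells with wall layers. Impose the orbit as a rotating centrifugal acceleration, without spinning the flask. Start with k-omega SST and Courant numbers below 0.5.
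5. Run until power is steady, typically 10 to 20 revolutions, then average five. Aim for heights within 3 mm of the video. If the trailing edge runs low with a shoulder where base meets cone, recheck that junction.
6. Integrate viscous plus turbulent dissipation over the liquid and compare it with power from wall forces. A large shortfall suggests numerical dissipation.
7. Compare with the Büchs power correlation, your substitute for a torque meter. Expect roughly 0.2 W/kg at 160 rpm, with agreement within about 30%.
8. Repeat on three meshes, and try a laminar run because the flow is transitional, though it may underpredict power.
9. Add day-seven rheology, checking the phase number for out-of-phase motion.

Publish means and upper percentiles, since maxima depend on the mesh, and compare Kolmogorov lengths with aggregate size. Validated water results are a realistic target for the meeting.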